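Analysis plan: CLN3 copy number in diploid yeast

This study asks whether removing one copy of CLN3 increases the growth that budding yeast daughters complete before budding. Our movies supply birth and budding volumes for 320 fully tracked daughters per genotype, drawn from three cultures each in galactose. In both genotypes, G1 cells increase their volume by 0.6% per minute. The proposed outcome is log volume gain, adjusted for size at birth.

A hasty volume comparison would miss a G1 delay if the altered strain also grew more slowly, since log gain equals growth rate times duration. That situation calls for scoring minutes. Here both genotypes enlarge by 0.6% per minute, so gain faithfully reflects timing and the proposed outcome stands.

We will calculate ln(V_budding/V_birth), bin daughters across their shared birth sizes, and average the differences between genotype medians. An increase in the single-copy strain that exceeds variation among control cultures will be interpreted as delayed budding.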